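Anyone running a Western blot would assume that detergent lays a protein open for inspection. But some assemblies survive it, and an attached SUMO tag can remain hidden from its antibody until the subunits are parted. The band is there, and other antibodies see it. What any probe reports is the portion that it can get at.

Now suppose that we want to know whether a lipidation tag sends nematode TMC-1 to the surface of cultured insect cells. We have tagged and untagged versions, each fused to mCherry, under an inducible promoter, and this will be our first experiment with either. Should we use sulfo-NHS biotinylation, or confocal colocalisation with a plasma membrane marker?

Notice that the first option again requires access to particular residues, and sheltered residues mean a low count. For SUMO, read extracellular lysines. For the stubborn assembly, read the folded protein in its membrane. We might dismiss a tag that works, and we can't unfold things first, because the cells must stay intact.

Biotinylation does largely miss surface mouse TMC1, probably through sheltered lysines, while detecting mouse TMC2 well. With no evidence that our exact construct labels, choose imaging. Coexpress EGFP-CAAX, include an ER-retained control, pick cells blind, and measure the fraction of marker signal overlapping mCherry. Overlap cannot prove insertion, and you should confirm any large gain by blotting isolated plasma membranes.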